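When does a dose that works for one readout count as enough for another?

In my malaria reading, a drug lets detergent release a parasite's cytosol. A dose that frees the usual marker can leave other cytosolic proteins behind, so they seem to be inside organelles. Nobody knows why they differ.

In Chlamydia, withdrawing tryptophan switches on starvation genes, yet can fail to cause the loss of downstream transcript seen under harsher treatment. That probably needs a deeper shortage. Both times, the easy response vouches falsely for the harder one.

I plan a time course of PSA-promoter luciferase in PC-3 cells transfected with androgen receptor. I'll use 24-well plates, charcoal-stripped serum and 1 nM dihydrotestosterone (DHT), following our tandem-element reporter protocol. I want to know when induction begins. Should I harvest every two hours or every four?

I too am borrowing a dose from another readout. Tandem elements are my easy marker, and PSA may be the demanding response. If so, either schedule gives a flat line that I might misread as a long delay.

The promoter can make an androgen response steeper, and much hungrier for hormone, than binding affinity implies. In COS-7, PSA can barely move at 1 nM, which suits tandem elements, yet respond strongly at 10 nM. Reports are mixed and my cells differ, so I must check.

First job: both reporters at 24 hours, with vehicle and 1, 2, 3, 5, 10, 30 and 100 nM. Then I'll schedule harvests using a dose that clearly induces PSA.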